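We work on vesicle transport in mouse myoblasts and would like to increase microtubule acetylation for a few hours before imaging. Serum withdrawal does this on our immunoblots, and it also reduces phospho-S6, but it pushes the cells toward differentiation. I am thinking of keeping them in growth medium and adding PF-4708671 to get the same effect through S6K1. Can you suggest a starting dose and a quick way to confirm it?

That substitution may well reduce acetylation. Serum withdrawal turns S6K1 off with Thr389 dephosphorylated, while PF-4708671 turns it off with Thr389 hyperphosphorylated. The dephosphorylated form is the one proposed to promote acetylation, so you could be depleting exactly what you need.

Evidence is sparse and may not transfer to myoblasts. Before imaging, compare vehicle, serum withdrawal and 10 µM drug for three hours. Blot for phospho-S6 and phospho-Thr389, and divide each acetylated-to-total tubulin ratio by the vehicle ratio. Loss of phospho-S6 confirms inhibition, but it cannot show that you have reproduced starvation.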